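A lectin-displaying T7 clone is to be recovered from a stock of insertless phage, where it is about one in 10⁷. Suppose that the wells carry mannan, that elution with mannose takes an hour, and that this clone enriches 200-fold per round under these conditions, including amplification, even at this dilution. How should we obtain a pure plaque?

A rare target raises the question of when to stop, since a slowly rising population looks absent if sampled early. At the roughly 15-fold enrichment that T7 glycan panning can give, a one-in-10⁸ clone needs six or more rounds to reach 10%.

That delay depends on a small gain per round, and this clone's gain is known to be large. Three rounds multiply its starting odds by 200³, giving odds of 0.8, or about 44% of the pool. The customary schedule therefore suffices. Pan three times, screen two dozen plaques by PCR, and sequence a positive one.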